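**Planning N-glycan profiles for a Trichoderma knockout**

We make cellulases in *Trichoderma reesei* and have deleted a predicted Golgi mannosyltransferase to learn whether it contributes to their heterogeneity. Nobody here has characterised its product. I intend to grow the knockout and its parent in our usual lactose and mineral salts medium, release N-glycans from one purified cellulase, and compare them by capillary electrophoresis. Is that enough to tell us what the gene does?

**Best answer**

The most useful change is to grow the strains in several media. A knockout can only lose a glycan that its parent is making. Wild-type *Aspergillus fumigatus*, for example, makes Och1-dependent glycans in Sabouraud broth but none detectably in minimal medium, where it looks like the deletion mutant. Your salts medium could give you a clean background and nothing to compare.

1. Alongside the parent and knockout, include a complemented strain expressing the gene from a constitutive promoter such as *gpdA*. This positive control may exaggerate natural levels.
2. Grow all three in your usual medium and a few complex ones. Sabouraud is one candidate: 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. It avoids yeast extract and its mannoproteins. Keep your normal growth temperature, and check protein yield because glucose represses cellulases.
3. Use one batch of each medium for all strains, and process an uninoculated portion. Broth glycans should appear in that blank and in the knockout too.
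4. Release glycans from total secreted protein, since one cellulase might not carry the modification.
5. Run Man5GlcNAc2 to Man9GlcNAc2 standards and look for extra peaks, including well beyond Man9.
6. Assign a peak to the enzyme if it is present in the parent, missing from the knockout and blank, and restored by complementation.
7. Confirm it by mass spectrometry and mannosidase digestion, because migration does not establish composition or linkage.

If only the constitutive strain has extra peaks, the enzyme works and your conditions probably fail to induce the native gene, so try more media. If all three match, check expression and consider redundant enzymes.

The *Aspergillus* evidence is narrow and the inducing ingredient is unknown, so let your pilot decide which medium suits *Trichoderma*.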